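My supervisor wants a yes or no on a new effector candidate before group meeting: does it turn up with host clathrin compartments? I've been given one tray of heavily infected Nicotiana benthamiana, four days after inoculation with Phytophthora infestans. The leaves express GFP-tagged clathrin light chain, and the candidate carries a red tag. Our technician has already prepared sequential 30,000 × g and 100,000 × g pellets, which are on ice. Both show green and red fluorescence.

A quick pull-down from the 100,000 × g pellet could have me announcing a false "no". Small coated vesicles do sediment there, yet effectors tend to co-purify from it faintly at best. The likely explanation is that clathrin persists on plant early endosomes, which are larger and come down in the earlier spin. Red fluorescence in the fast pellet might just be pathogen vesicles.

So the 30,000 × g tube gets first call on my anti-GFP beads. I'll resuspend it without detergent, capture, wash and elute, then treat the other tube identically. With lanes matched for starting tissue, I'll read off total candidate and candidate divided by recovered bait. I want both lanes because this pattern is only qualitatively supported and a new cargo could differ.

Before saying "yes", I need capture to exclude organelle markers and a tagged extracellular protein, cytoplasmic candidate not to bind the bait, and the puncta to behave as membranes. Until then my answer is provisional, and it concerns association only.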